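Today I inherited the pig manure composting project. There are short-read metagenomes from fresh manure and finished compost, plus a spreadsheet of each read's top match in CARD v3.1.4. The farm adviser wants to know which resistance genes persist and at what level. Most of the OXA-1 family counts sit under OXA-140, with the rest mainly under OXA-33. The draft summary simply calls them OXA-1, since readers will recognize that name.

Before I keep that name, I should see what the matched sequences are. CARD v3.1.4 holds OXA-4 at its full 831 bp and also holds two shortened duplicates of it, named OXA-140 and OXA-33. Listing both would count one gene twice, while calling them OXA-1 would substitute an allele the hits do not point to.

So my first job is a family-wide alignment, with lengths visible, to verify which complete alleles contain these entries. I will pool their reads under OXA-4 provisionally and search again, allowing ties, to measure the ambiguity.

Next I will assemble manure and compost separately. Only a complete gene that separates OXA-4 from its relatives earns the allele name, since a perfect match to a fragment settles nothing. Mapping reads back should show whether coverage is even and whether a minority variant deserves its own row.

For persistence, I will compare (gene reads / gene length) / (16S reads / 16S length), using each read once. If assembly fails, I will report the family, "most likely OXA-4," and both original labels.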